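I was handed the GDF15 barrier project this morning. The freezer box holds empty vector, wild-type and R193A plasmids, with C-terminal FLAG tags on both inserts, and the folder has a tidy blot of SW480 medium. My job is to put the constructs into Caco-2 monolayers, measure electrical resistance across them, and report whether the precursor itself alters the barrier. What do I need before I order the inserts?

That blot only speaks for SW480. Caco-2 can still make mature-sized protein from R193A, so I could credit the wrong form. I'll scan the whole precursor for two arginines separated by two residues. The motif at 209–212 is an untested suspect, and its product would be under 2 kDa smaller than normal.

Then I'll blot reduced medium from all three transfections in both lines, comparing mature/(mature + precursor) between mutant and wild type within each. Unless mature protein is negligible in Caco-2, I need another construct or line.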